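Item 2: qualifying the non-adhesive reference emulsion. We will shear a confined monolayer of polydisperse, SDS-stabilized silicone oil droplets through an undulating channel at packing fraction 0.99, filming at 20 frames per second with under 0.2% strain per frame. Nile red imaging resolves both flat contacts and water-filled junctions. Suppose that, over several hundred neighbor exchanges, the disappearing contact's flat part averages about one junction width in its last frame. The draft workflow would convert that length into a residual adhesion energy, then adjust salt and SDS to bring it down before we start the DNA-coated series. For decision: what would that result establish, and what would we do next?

The conversion assumes that a non-adhesive contact shrinks stably to zero flat length before neighbours exchange, so that any remaining length measures attraction. The interpretation rests on whether zero is the right baseline for this channel.

Could the length simply be an imaging error? Nile red resolves both flats and junctions, so confusing the two is unlikely. At a packing fraction of 0.99, a junction is still roughly a quarter of a typical edge across. Smooth shrinkage at under 0.2% strain per frame should remove far less than that between images. Several hundred events also make a chance average unlikely.

But must the shrinkage stay smooth? A compressed packing stores interfacial energy and can lose stability while a contact still has finite length. The remaining collapse then runs at a speed set by capillarity and drag, potentially within the 50 milliseconds between frames, however small the imposed strain step. Nearby rearrangements can trigger such jumps too. Moreover, confined droplets are three-dimensional, and junctions widen towards the plates, where they can meet while the imaged plane still shows a flat. None of this requires attraction, and junction width is a natural scale for the resulting cutoff.

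The result would therefore establish a typical last-observed contact length under these conditions, without establishing adhesion or its energy. Attraction remains possible, since SDS micelles can cause depletion and salt screens repulsion. However, adjusting either can also change tension and drag, so a shorter length afterwards would not confirm that adhesion had fallen.

Drop the conversion and test for sticking directly. Dilute some droplets in the same continuous phase, keeping salt and SDS unchanged, bring pairs gently together and release them. If they lose their flats and separate freely, accept the reference and start the DNA-coated series. If they remain as doublets with a finite contact angle, estimate adhesion from that angle and the interfacial tension, and only then adjust the formulation.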